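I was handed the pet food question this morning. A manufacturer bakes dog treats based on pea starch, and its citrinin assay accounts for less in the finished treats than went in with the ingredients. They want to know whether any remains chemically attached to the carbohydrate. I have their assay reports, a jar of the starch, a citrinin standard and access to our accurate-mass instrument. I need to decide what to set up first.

I am tempted by methyl glucoside because it needs no digestion, but it can use up citrinin and leave no identifiable conjugate. I would learn nothing from an empty chromatogram.

So I will dry citrinin onto their starch, give it an hour at 140 °C, and release small fragments with aqueous heat-stable α-amylase for half an hour at 95 °C. I also need each component treated alone.

My target masses must subtract CO₂ as well as water, since the intact ester barely shows. That puts the protonated glucose conjugate at 369.154, with homologues every 162.053 higher.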